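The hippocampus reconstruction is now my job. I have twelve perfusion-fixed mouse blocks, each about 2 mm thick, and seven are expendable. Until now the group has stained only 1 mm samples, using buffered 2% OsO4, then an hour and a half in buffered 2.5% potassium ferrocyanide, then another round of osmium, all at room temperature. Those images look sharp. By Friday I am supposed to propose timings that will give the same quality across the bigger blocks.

For the first osmium bath, t₂ = t₁(x₂/x₁)² tells me that doubling the depth takes about four times as long. It is tempting to turn the ferrocyanide step into six hours by the same arithmetic. But that bath can pull osmium out, working from the faces toward the middle, so I have to balance an undertreated interior against a depleted exterior. Our old timing may stain unevenly, and an extreme soak could leave me with fragments.

What counts as too long is unsettled. Damage beyond about 12 hours is a concern in some labs, yet 17–22 hours with subsequent osmium can produce uniform, strong contrast at exactly my size. Nobody has established why experiences differ.

My first choice is therefore a validated 2 mm protocol, taken whole, with its rinses and later osmium. I would still section one block to check its surface and middle. If our preparation does not match one, I will find the time myself.

First, I will osmicate the seven spares and halve one to make sure the metal has arrived at the centre. Five will then spend 1.5, 6, 12, 18 or 24 hours in room-temperature ferrocyanide, and everything afterwards will be identical.

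If the X-ray scanner is free, the last will sit fixed in place in a sealed vial of ferrocyanide for one projection a minute. I will correct for illumination and solution background and chart absorption over depth and time. I will also log height, because a 2% contraction along every axis would mimic about 6% more metal.

The decision rests on electron micrographs, since a dense block can still have poor membranes. Pallor at the rim or around capillaries, or a crumbly face, would suggest I overshot. Murky membranes in the middle would suggest I stopped early. On Friday I will propose holding the five valuable blocks until I know the shortest duration that passes in both places.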